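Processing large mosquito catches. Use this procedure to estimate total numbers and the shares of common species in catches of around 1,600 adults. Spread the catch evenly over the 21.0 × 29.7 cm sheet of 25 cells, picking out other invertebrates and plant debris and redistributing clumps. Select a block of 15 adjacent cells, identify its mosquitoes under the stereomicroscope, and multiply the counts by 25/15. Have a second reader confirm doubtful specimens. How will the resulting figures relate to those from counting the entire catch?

The figures will agree closely with a full count. As a rough guide, expect the total to fall within about 5% and the shares of common species within two or three percentage points, with no consistent tendency to run high or low.

The block covers 60% of the sheet and will hold about 960 of the 1,600 mosquitoes. With random placement, the standard error is roughly 2% for the total and one percentage point for a species making up a third of the catch.

Using adjacent cells could mislead if numbers or species differed substantially between the block and the rest of the sheet. However, spreading the catch, removing debris and breaking up clumps leave little room for such a difference, and a block this large averages over small patches. Even if the uncounted cells were 10% denser than the counted ones, the total would be only about 4% low.

Record the scaled counts as estimates for the whole catch, and take the species shares directly from the identified specimens.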